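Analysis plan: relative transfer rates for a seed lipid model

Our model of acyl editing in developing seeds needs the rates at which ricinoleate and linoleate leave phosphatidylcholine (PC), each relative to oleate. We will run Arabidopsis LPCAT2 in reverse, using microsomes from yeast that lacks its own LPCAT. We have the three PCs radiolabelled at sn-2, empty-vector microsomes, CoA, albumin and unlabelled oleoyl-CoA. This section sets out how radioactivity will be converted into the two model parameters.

Release of each acyl group will be defined as labelled acyl-CoA plus labelled free acid. In this system oleate is recovered mainly as acyl-CoA, whereas nearly all released ricinoleate appears as free acid, even with an oleoyl-CoA trap. That acid partitions into chloroform. Parameters based on aqueous acyl-CoA alone would tell the model that ricinoleate hardly moves, when it actually leaves PC several times faster than oleate.

1. Deliver 9 nmol total labelled PC in benzene to freeze-dried microsomes (43 µg protein), and remove the solvent. Prepare matching empty-vector tubes for each substrate.
2. Incubate with 200 nmol CoA, 1 mg albumin and 10 nmol oleoyl-CoA in 100 µl phosphate buffer, pH 7.2, for an hour at 30 °C.
3. Extract with acetic acid and chloroform/methanol, retaining both phases and the protein.
4. Separate the chloroform phase by thin-layer chromatography and count each free acid.
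5. Wash the aqueous phase and protein with chloroform. Saponify, acidify, extract, separate and count their fatty acids to obtain the acyl-CoA values.
6. Convert counts to nanomoles using each substrate's specific activity, then calculate net release = (acyl-CoA + free acid) with LPCAT2 − (acyl-CoA + free acid) with empty vector.
7. Divide net ricinoleate and linoleate release by net oleate release.

Why should ricinoleate end up as free acid? Probably ricinoleoyl-CoA forms first and is cleaved by yeast thioesterases, since without albumin these microsomes hydrolyse it about five times faster than oleoyl-CoA. The CoA scavenger DTNB reduces both products to traces, which suggests that release needs CoA, but it also attacks protein thiols, so some direct phospholipase action remains possible. Our choice of measurement does not depend on the answer, because the sum captures release by either route. The ratios from step 7 will enter the model as relative rates of removal from PC.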